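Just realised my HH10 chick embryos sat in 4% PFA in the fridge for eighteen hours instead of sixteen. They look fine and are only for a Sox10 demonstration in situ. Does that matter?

No, that's fine. Sixteen and eighteen hours at 4°C are both an ordinary overnight fix, and Sox10 is strongly expressed at HH10. You don't need to lengthen the proteinase K step to compensate, and embryos this young are much more easily damaged by overdigestion.

Wash them two or three times for five minutes in RNase-free PBS with 0.1% Tween, then take them through 25%, 50% and 75% into 100% methanol. Leave them at minus 20°C overnight, or for months if the demonstration is a way off, and run your usual protocol. You should see clear staining in the cranial neural crest, particularly around the midbrain.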